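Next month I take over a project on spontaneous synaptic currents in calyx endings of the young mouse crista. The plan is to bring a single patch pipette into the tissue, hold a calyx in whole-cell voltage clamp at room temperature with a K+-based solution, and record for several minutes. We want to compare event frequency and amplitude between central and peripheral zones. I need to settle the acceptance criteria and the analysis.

Mouse crista, potassium and room temperature remind me of the false responses in paired recordings. There, depolarizing a hair cell pipette after its seal has failed can produce calyx currents that pass for nonquantal transmission, so the presynaptic seal, capacity transients and any unblocked voltage-gated currents have to be confirmed. That problem requires a second pipette delivering steps. I have one electrode, it is on the calyx, and the hair cells are unpatched. The usual checks on my own electrode are the right ones.

First I will obtain a gigaohm seal, break in, and let the recording settle. I will use the same holding potential, filtering and recording duration in both zones.

Next I will measure series resistance and holding current at the start and at intervals, using a small test pulse for the former. I will fix the rejection rule beforehand, excluding recordings with an unstable baseline or a series resistance change of more than 20%, since changing access distorts event size and shape.

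Then I will detect events with one template and one amplitude threshold, set comfortably above the noise in all accepted recordings. Otherwise quieter recordings would seem to have more events. I will inspect the detections without knowing the zone and omit the stretches containing test pulses.

For each calyx, frequency will be the event count divided by the time analysed. I will measure amplitudes from the local baseline and take their median. Stable recordings with no events will contribute a frequency of zero and no amplitude.

Finally, I will compare zones using these per-calyx values, allowing for calyces that come from the same animal. I will go ahead with the single-electrode design as proposed.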